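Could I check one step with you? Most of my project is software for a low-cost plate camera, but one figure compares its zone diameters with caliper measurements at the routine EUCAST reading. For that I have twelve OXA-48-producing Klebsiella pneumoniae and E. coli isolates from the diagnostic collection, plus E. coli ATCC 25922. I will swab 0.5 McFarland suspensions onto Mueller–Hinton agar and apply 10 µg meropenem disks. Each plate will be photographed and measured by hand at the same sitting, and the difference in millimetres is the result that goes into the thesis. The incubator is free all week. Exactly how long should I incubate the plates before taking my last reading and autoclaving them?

EUCAST disk diffusion was calibrated on rapidly growing, non-fastidious bacteria that form a confluent lawn overnight on unsupplemented Mueller–Hinton agar. Your K. pneumoniae and E. coli fit that description, and your inoculum, disk content and control strain are the standard ones. The reading window for these organisms is 16 to 20 hours.

The feature that might argue for longer is OXA-48. It hydrolyses meropenem weakly, so some producers give fairly large zones, sometimes with colonies inside them. That matters for detecting the enzyme, but EUCAST handles it with a screening cut-off at the ordinary reading time. The extended incubation used for glycopeptides against enterococci does not apply. In any case, your result is the difference between two measurements of one zone, which is valid whether the isolate looks susceptible or resistant.

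Zone edges can shift as growth continues, but photographing and measuring at the same sitting means both methods see the same edge. Colonies within a zone could make camera and caliper disagree, although that would be a real part of the performance you are assessing. Having the incubator all week adds nothing either, because older lawns would no longer represent the routine reading your figure describes.

Incubate for 18 hours at 35 ± 1 °C in air, which is the middle of the EUCAST window of 16 to 20 hours. Photograph and measure each plate once at that point, then autoclave it. I am confident you need no later reading.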